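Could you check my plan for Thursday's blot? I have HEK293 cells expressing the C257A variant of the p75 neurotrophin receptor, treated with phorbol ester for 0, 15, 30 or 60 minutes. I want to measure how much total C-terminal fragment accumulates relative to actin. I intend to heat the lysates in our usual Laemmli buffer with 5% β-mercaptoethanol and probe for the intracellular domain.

Go ahead with your usual buffer. The reductant level needs special care when you want to see the fragment's Cys257-linked dimer beside its monomer. In that case, leaving reductant out can cause smearing and monomer loss, and 1% β-mercaptoethanol clears the lane while sparing the dimer. Your variant lacks Cys257, and you are measuring total fragment, so there is no linkage to preserve. Heat all four samples alike at 5%, quantify the band near 25–30 kDa within the linear range, and normalize it to actin.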